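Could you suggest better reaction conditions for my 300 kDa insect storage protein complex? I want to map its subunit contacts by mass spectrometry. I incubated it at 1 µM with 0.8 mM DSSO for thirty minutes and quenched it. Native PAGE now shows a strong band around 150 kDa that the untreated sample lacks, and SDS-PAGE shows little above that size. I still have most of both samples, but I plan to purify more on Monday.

A native gel can separate a DSSO-treated complex that is still intact in solution, so your conditions may already be fine. Few links between halves can simply mean that their contact is narrow or lacks lysines.

Nobody knows how often such splitting occurs, so test yours before Monday. Inject both samples, similarly concentrated, onto the same size-exclusion column in physiological buffer, choosing one that separates 300 kDa from 150 and 600. If treatment leaves elution unchanged, digest that peak. If extra peaks emerge, take only cleanly resolved intact complex. Start over only if that yields too little.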